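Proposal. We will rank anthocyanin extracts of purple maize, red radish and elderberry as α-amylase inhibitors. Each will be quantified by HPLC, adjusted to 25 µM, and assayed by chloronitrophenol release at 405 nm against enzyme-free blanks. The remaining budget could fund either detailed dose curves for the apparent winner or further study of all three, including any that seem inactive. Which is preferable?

Review. The crops differ in pigment content, but your concentration matching deals with that.

More important, each candidate stays in the light path while its effect is judged. A sample that heightens the product's signal will seem a poorer inhibitor, and a blank containing no product will look perfectly normal.

Black carrot preparations, even after HPLC, can inflate this readout until real inhibition disappears, although enhancement by co-purified compounds is only a hypothesis. Other labs' results are mixed, and your crops may be unaffected. Without checking, though, you could crown whichever extract interferes least.

Take the second option, and spend it on verifying nulls without optics before you rank. Use single-injection calorimetry at 37 °C, adding enzyme to about 5 nM to about 1 mM substrate. Compare an uninhibited control with each extract and a commercial reference at 100 µM, then at 25 µM. If inhibition at the lower dose shows only in the calorimeter, base your ranking on those rates.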